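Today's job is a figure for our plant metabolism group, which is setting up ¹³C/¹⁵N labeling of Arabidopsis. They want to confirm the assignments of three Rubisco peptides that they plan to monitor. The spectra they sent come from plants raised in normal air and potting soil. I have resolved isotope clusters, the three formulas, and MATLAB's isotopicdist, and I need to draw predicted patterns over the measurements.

My choice of simulator depends on what is in these particular leaves. Near complete ¹³C/¹⁵N enrichment, isotopicdist with only its abundances edited may shift peptide peaks by over 5 ppm, and I would use emass. These plants grew in normal air and soil, so their isotopes are at natural abundance and that concern does not apply. I will run isotopicdist with its defaults, convert the masses to m/z for each observed charge, scale the tallest peaks to 100, and compare positions and heights as usual.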